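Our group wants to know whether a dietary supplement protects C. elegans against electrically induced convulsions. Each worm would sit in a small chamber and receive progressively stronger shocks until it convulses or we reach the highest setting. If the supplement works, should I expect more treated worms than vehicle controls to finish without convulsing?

A worm becomes a non-responder only after sitting through every shock. Protection could give your expected result, but so might that history. Among Drosophila with AP-2µ knockdown, few seize when stepped from 5 to 30 V, yet most do from 20 V, probably an effect of the schedule. In worms, treat this as a risk to check.

Randomize treated and vehicle worms between low and high starts with the same ceiling, run together, and compare the fractions convulsing. If starting high increases convulsions, report schedule dependence instead of assigning non-responders high thresholds.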